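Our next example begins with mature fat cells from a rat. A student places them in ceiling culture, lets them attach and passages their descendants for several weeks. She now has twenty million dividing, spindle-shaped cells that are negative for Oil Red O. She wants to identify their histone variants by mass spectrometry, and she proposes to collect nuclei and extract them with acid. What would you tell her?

The negative lipid stain is what should catch your eye. These cells have dedifferentiated and lost their fat, and their present contents determine how we handle them.

Had she harvested on the first day, each cell would have been a huge oil droplet with a thin rim of cytoplasm. Nuclear preparations from cells like that can recover histones poorly, and there is probably little cytoplasmic protein to get rid of anyway. We would then have suggested homogenizing directly in 0.33 molar sulfuric acid and letting the oil float away.

Today her cells behave like fibroblasts. Their nuclei are easy to collect, and their cytoplasm is full of basic ribosomal proteins that would follow histones into acid. So tell her to carry on. She should swell the cells in cold hypotonic buffer with inhibitors, break them open, and pellet and wash the nuclei. A couple of hours in cold 0.2 molar sulfuric acid will release the histones. She can then spin out the debris and precipitate her protein with trichloroacetic acid.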